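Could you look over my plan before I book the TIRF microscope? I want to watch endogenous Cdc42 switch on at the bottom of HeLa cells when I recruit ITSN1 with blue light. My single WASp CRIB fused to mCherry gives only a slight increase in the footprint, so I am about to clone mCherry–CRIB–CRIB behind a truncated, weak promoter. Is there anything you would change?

Change the domain arrangement. Adjacent WASp CRIBs go to the membrane without stimulation, even when weakly expressed, so your footprint would probably start bright and have less to gain. Make dimericTomato–CRIB and CRIB–mCherry–CRIB, which partly avoid this and relocate better than one domain. Evidence for the tandem's behavior is qualitative and comes from one construct, so check your candidates before any blue light. Use confocal sections alongside free fluorescent protein, because TIRF alone poorly separates bound probe from nearby cytosol. Discard those with strong rims, then keep the best responder.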